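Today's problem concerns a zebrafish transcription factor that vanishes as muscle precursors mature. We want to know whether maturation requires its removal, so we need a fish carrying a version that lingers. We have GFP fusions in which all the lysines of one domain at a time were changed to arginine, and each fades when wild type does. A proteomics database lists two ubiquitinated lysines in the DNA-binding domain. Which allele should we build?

Before making any fish, change those two lysines individually and as a pair. You may think we have already tested them, but a substitution that stabilizes a protein alone can lose its effect among many others, perhaps because the altered domain gets degraded another way. Nobody knows how often this happens, so the domain simply remains a candidate. Compare each fusion's brightness with wild type before maturation starts. If it begins dim, its disappearance says little, and even normal brightness cannot clear the domain. Build your allele from whichever small change gives reproducible persistence.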